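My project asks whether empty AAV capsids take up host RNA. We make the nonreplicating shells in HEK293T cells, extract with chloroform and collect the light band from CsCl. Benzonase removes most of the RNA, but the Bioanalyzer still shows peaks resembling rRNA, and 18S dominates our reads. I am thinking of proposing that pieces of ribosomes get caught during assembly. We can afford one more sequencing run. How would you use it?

Spend the run comparing your light band with the same gradient position from mock-transfected cells that make no capsids. Cellular rRNA can outlast solvent, CsCl and benzonase without a shell, so your peaks do not yet show trapping.

Make three independent pairs from matched cell numbers. Hold the tubes level and withdraw the same volume at the same height, although the mock may show no band. Dialyze, digest, extract and sequence them alike, writing down yields because the Bioanalyzer rescales tiny signals.

Estimate enrichment as light-band counts per million (CPM) divided by mock CPM. Using edgeR, ask for at least eightfold enrichment, a false discovery rate under 0.01, CPM exceeding 1 in at least two samples and mean light-band log2 CPM exceeding 0.5. Also compare 18S amounts by RT-qPCR on equal volumes.

If 18S shows no excess, report it as indistinguishable from background, without ruling out nonselective uptake. For enriched RNAs, see whether rebanding removes them and whether opening the capsids lets benzonase destroy them, giving the mock the same treatments.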